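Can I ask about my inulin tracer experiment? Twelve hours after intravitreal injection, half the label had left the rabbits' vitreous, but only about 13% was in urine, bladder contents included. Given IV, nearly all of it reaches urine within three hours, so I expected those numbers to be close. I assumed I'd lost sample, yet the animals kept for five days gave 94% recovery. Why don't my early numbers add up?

The missing 37% was most likely still in or around the eye. Leaving the vitreous isn't the same as reaching the blood, and your 94% recovery argues for a delay rather than lost sample. There are three explanations worth checking:

1. Label was in transit through other ocular tissues. This step can be nearly as slow as vitreal loss itself, which would leave about a third of your dose in transit at 12 hours. Not every compound shows such a delay, so confirm it for your tracer. Inulin leaves largely by the anterior route, but the aqueous itself should hold only a few percent, so count the iris, ciliary body, lens, retina, choroid, sclera and periocular tissue too.

2. Incomplete vitreous recovery exaggerated how much had left. Gel clings to the retina and lens, so freeze the globe and dissect it frozen, which also limits redistribution.

3. Renal excretion was slower than in your IV study, which is plausible if these rabbits had longer anaesthesia or drank less. Plasma counts would be unexpectedly high, and matching anaesthesia and hydration should fix it.

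The quickest test is to solubilize and count whatever remains of the 12-hour eyes, with quench correction if you use scintillation counting, alongside any saved plasma. If you kept nothing, do a full mass balance in two or three rabbits at 12 hours, including kidneys and a cage wash.

Meanwhile, use the five-day animals' cumulative urine curve to estimate systemic absorption, since inulin is excreted so quickly once it reaches blood. Fix the vitreal and IV rates, and see whether fitting one transit compartment describes that curve better than direct transfer.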